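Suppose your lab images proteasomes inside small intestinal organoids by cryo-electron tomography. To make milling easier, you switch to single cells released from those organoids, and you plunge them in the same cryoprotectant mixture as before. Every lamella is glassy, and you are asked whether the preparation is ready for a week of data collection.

A quick yes would mistake glassy ice for an optimized sample. Smaller objects generally need less cryoprotectant, and the surplus drains the contrast that alignment depends on without leaving any ice defect. Mouse embryos illustrate the scale. Whole, they take 7.5% each of DMSO and ethylene glycol, whereas their isolated eight-cell blastomeres need only 2.33%, with 1.75% falling short. Your cells will have their own threshold. Dilute the mixture in steps, mill several cells at each, continue until crystals appear, and collect at the lowest level that vitrifies dependably.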